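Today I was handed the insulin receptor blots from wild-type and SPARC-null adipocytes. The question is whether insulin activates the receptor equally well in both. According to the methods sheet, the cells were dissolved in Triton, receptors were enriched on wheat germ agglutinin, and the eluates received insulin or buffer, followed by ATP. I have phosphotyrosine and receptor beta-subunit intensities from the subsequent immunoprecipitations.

Insulin went in after the membranes were dissolved. With intact cells, I would want surface measurements from unstimulated dishes, because losing a matrix protein can change the share of receptors that ligand reaches without changing the total. Here, former surface and internal receptors met insulin in the same solution, so my denominator already represents the accessible pool.

Ordinary phospho/total is right. I'll divide phosphotyrosine by beta-subunit signal, subtract the buffer value, normalize to wild type within each experiment, and average. That answers how well the extracted receptors respond.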